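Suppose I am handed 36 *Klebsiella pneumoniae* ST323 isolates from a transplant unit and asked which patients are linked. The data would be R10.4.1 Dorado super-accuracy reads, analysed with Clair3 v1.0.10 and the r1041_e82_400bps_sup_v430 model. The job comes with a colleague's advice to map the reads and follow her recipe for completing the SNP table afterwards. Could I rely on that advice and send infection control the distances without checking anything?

No. The problem her recipe addresses is real, but the repair, which pools candidate sites and recounts bases, is unproven.

With this lineage and software, Clair3 labels some real SNPs heterozygous, and `--haploid_precise` removes them without warning, even though they meet quality, depth and frequency cutoffs. Indel misalignment might contribute to the label, but the cause is unsettled. If I fill those positions from the reference, I can erase real differences between patients' isolates.

I'll work in this order.

1. I'll map at about 100× depth, keeping repeats where reads map uniquely.
2. I'll start Clair3 with `--haploid_precise --no_phasing_for_fa`. I'll relax the Illumina-style cutoffs of quality 30 and allele frequency 0.9 to suit each caller, beginning with a frequency near 0.66.
3. On a few alignments, I'll also run PACU, and Clair3 without `--haploid_precise`. I'll list sites that PACU passes and Clair3 labels heterozygous, then examine their depth, mapping quality and base counts by strand. This step matters most, because it shows whether I am losing SNPs.
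4. If I am, I'll first try pooling candidates from both callers and every isolate, then recounting bases in all 36. Clair3's list alone would omit any SNP dropped in every carrier, and accepting all heterozygous calls may do more harm than good.
5. I'll restore variants that dominate both strands at normal depth with unique mapping. Ambiguous calls will become N unless Sanger or Illumina sequencing resolves them.
6. I'll validate both mapping and assembly calls against Illumina on a subset, including isolates with restored sites.
7. I'll cross-check borderline clusters with polished assemblies, since neither approach is always more accurate. I'll avoid relying on SKA2, which can add hundreds of false sites.

I'll adopt her advice as my starting workflow and release the distances once these checks are done.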